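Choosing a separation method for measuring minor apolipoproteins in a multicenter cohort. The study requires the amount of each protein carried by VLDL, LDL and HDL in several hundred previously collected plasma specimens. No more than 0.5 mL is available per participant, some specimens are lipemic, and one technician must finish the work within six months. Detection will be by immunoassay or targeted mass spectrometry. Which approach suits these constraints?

I'd use size exclusion chromatography on a Superose 6 Increase 10/300 column with a cooled autosampler and fraction collector. It separates all three classes from little plasma, whereas ultracentrifugation strips off loosely bound apolipoproteins.

Inject 100 to 200 µL in PBS with 1 mM EDTA at about 0.4 mL/min, locate the classes by cholesterol, and make VLDL, LDL, HDL and lipid-poor pools. At eight specimens daily, 500 take about 13 weeks, leaving time for assays and repeats. Targeted mass spectrometry with labeled peptides suits a panel, while immunoassays suit a few scarce proteins. Include a pooled control in each batch and check recovery against whole plasma.

Spin lipemic specimens at about 15,000 g for 15 minutes and inject from beneath the cream. Assay the cream too, and note that remaining chylomicrons elute with VLDL.

Before committing, compare fresh and frozen aliquots from several donors, including lipemic ones, because freezing can redistribute apolipoproteins. Then pilot archived specimens from each center, since a brief freeze misses slow changes, and balance centers across batches. If your panel includes ApoF, it leaves LDL over months at −80 °C and elutes near 96 kDa, so collect that peak separately and add it to the LDL value as an estimate of the original amount.

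Without automation, apoB precipitation is more realistic, but it gives only HDL versus non-HDL and needs validating for each protein. Immunocapture is better for confirming, in a subset, that a protein is bound to a particle rather than merely coeluting.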